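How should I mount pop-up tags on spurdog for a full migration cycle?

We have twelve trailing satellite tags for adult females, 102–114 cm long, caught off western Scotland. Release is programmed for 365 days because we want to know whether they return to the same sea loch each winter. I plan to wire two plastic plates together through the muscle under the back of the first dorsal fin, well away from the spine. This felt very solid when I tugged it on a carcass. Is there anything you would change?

**Best answer:** Move the plates forward so that the front wire crosses the cartilage at the base of the first dorsal spine. A tug cannot mimic months of towing. Wires creep through the thin muscle farther back, and tags can come off after six or seven months, before your females are due home.

There is no established depth, so first dissect a carcass of matching size to find the cartilage and check clearance. On the live shark, place a padded plate on each flank with its front hole over the spine's base. Push a hollow needle across just where the spine starts, avoiding both the hard spine and the backbone below. Cartilage will feel firmer than muscle. Run the rear needle parallel through muscle, one hole spacing behind, then thread the wires and secure the plates. Leave just enough harness for the tag to trail clear of the fin.

The evidence is limited and comes from pregnant females, so recover any early tags you can. Plates and harness still attached suggest that the wires pulled through.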